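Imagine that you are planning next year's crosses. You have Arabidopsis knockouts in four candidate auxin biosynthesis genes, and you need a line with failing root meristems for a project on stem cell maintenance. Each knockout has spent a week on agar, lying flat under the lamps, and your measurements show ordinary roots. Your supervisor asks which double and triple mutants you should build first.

You may already own the line you need. Those conditions can hide weak auxin deficiency, so regrow the singles on vertical plates for three days in darkness, then four in continuous light. Treated this way, even the mild wei8 single mutant shows disrupted gravitropism and degenerating meristems, defects you would expect from wei8 tar2. The evidence is mostly from that one mutant, so include it and wild type, and trust negatives only if those two separate. Score root direction and stained tips, confirm hits by auxin measurement or rescue, and then choose your crosses.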